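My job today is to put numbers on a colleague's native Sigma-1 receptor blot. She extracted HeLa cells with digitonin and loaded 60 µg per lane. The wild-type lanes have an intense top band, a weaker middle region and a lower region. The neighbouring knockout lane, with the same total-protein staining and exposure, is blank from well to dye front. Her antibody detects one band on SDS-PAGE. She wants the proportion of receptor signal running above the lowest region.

An intense top band at this load makes me pause. With RIPA lysates, such a band can be antibody background that a denaturing blot never reveals. The giveaway is that cells lacking the receptor show it just as strongly.

Her knockout lane is empty all the way up, though, with matching protein on the same membrane. All three regions therefore depend on the receptor. That makes sense, since a mild detergent such as digitonin can leave large assemblies intact. Dropping the top band would throw away real signal and make my answer too low.

So I can take the straightforward route. I will box the three regions on an unsaturated exposure, subtract the nearby membrane signal, and calculate (top + middle)/(top + middle + lower) for every wild-type lane. I will also list the top and middle shares separately in case she wants them.

My note to her will say that these values describe receptor-containing species recovered in digitonin. They do not give subunit counts or the proportions inside intact cells.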